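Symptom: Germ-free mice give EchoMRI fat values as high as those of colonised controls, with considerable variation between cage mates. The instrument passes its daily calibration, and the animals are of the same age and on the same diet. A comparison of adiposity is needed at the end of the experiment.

Likely cause: Contents of the enlarged germ-free caecum are being counted inconsistently as fat, making even absolute grams unreliable.

What to avoid: Deducting caecal weight from body weight leaves this error intact. Rescanning without the caecum can falsely elevate control readings.

Remedy: Switch the primary measure to dissected depots. Have one person remove the caecum, which betrays the group. A blinded colleague then weighs interscapular brown, inguinal white and visceral white fat, keeping anatomical boundaries constant. Compare each depot in grams, and do not claim equal adiposity from scans alone.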